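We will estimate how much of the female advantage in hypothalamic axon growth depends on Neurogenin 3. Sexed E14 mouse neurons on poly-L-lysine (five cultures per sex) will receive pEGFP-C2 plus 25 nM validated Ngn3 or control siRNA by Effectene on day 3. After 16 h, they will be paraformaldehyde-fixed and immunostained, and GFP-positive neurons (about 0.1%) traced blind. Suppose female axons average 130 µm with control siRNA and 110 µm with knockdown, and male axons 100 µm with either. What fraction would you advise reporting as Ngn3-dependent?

Let's put the two gaps on the board. With control siRNA, females lead by 130 minus 100, or 30 µm. With knockdown, they lead by 110 minus 100, or 10 µm. Knockdown therefore removes 20 of the 30 µm, and we need to decide whether that loss belongs to Ngn3.

Could transfection itself, or tracing only one neuron in a thousand, have flattened the sex difference? Those cells may be unusual, but our control neurons received the same reagent and plasmid, passed through the same selection, and still show a 30 µm advantage. To mimic knockdown, the procedure would have to shorten female axons by 20 µm only when the siRNA targets Ngn3. Shared handling can't do that, and the unchanged males argue against general toxicity. The rarity of GFP-positive cells mainly limits how confidently we extend the number to the whole culture.

Then we have the short window. The neurons grew for three days with Ngn3 intact, and the siRNA needs part of our 16 hours to act. Is a 20 µm effect believable? It requires a growth difference of roughly 1–2 µm per hour, which is well within what young axons can manage. Earlier growth and residual protein could account for some of the remaining 10 µm, so we are more likely to understate Ngn3's total contribution than to overstate it. This limits what we say about the remainder, while leaving the measured reduction intact.

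I'd report about two-thirds, or 67%, worded as the fraction of the female advantage removed by 16 hours of Ngn3 knockdown in transfected neurons. We should attach a culture-level confidence interval, since a ratio of differences can be imprecise, and avoid calling the remaining third Ngn3-independent.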